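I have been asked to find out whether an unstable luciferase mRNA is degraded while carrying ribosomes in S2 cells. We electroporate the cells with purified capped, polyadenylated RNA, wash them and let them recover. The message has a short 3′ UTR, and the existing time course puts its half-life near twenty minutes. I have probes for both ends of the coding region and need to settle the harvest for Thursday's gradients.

Do I need anything before the usual emetine treatment? Fragments get swamped when a gene keeps supplying fresh full-length message. In that situation, stopping transcription for about one half-life before freezing ribosomes raises the share of molecules caught partway through decay.

But this RNA arrived in one dose, and the cells have no template for it. The pool is already decaying without replacement. Actinomycin D would cut off no supply and would only stress the cells, so I will use emetine alone.

Once polysomes have recovered, and while plenty of reporter remains, I will add emetine to 100 µg/mL for ten minutes. Then I will lyse in hypotonic buffer with 0.2% Triton X-100, run the cleared extract on a 15–40% sucrose gradient and use each probe separately. Shorter polysomal RNA seen only with the 3′ probe would fit 5′ to 3′ decay behind ribosomes. A parallel sample will get harringtonine instead of emetine, to check that the RNA moves to lighter fractions when ribosomes run off.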